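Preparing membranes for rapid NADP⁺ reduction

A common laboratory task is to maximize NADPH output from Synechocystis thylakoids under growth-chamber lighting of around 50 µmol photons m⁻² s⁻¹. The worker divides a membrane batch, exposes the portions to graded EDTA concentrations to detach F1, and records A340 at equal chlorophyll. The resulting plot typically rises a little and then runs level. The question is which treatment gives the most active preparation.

The level region is misleading. EDTA also releases phycobilisomes, and at this irradiance the loss of light harvesting offsets further uncoupling. Expect roughly a third more activity from stripping alone, but about double once the antennae are replaced.

Purify phycobilisomes in advance on a 0.25–2 M sucrose step gradient in 0.8 M potassium phosphate, collecting the blue band between 0.75 and 1.0 M. Strip the membranes with 10 mM EDTA for one hour at 4 °C, sonicate on ice, and wash twice, substituting 10 mM MgCl₂ for EDTA.

The decisive step is reconstitution of both stripped and unstripped portions. To membranes holding 5 µg chlorophyll, add phycobilisomes holding about 18 µg phycocyanin and 9 µg allophycocyanin, in one milliliter. Allow 20 minutes at room temperature without light, centrifuge, and discard unbound antennae. Titrate the addition until activity saturates.

A successful preparation approaches reconstituted, unstripped membranes supplied with 2 mM ADP and 5 µM FCCP. Always include this benchmark, since the expected gains rest on a single strain and irradiance.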